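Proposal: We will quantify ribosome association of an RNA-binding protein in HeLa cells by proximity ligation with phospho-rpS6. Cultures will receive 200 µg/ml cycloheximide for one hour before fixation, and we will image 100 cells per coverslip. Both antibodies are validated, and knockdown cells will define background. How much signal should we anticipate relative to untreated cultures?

Review: Nonspecific dots are the usual worry, but your validated antibodies and knockdown address that. My concern is the hour during which living cells can react to your preparation. Such reactions are easily recorded as normal biology. Merely replating MC3T3-E1 bone precursors, for example, switches on a stress signal for hours and inflates the baseline.

Your disturbance is the inhibitor, and here the known error runs downward, although the evidence is from one protein. If the association requires active translation, anticipate markedly fewer dots, understating normal binding. This exposure also induces eIF2α phosphorylation, a marker of initiation arrest, so it probably changes what you hope to preserve.

Heavier inhibition does not guarantee retention, and emetine can lose signal as well. Please substitute 100 µg/ml cycloheximide for 15 minutes at 37 °C, with prompt fixation. Add a vehicle arm and an eIF2α blot, and require roughly equal dot counts with no rise in phosphorylation.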